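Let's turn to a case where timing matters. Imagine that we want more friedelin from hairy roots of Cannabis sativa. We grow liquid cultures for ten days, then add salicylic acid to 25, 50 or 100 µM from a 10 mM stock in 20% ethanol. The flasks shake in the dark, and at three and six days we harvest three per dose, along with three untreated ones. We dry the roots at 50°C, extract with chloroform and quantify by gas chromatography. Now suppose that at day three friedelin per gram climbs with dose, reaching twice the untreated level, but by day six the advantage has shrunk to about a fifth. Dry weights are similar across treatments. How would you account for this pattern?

Let's follow a root cell from the moment of dosing. Salicylic acid enters within minutes to hours and switches on defence signalling, which can increase triterpene synthesis. Over the following days, the cell conjugates it to glucose and stores it, so the signal fades.

The cell also meets ethanol, which rises with dose from 0.05% to 0.2% and is absent from our untreated flasks. Could that explain the result? Roots can metabolise and respond to ethanol, but these levels are usually well tolerated, and our dry weights show neither a growth boost nor toxicity. A small contribution is plausible, but a doubling is much less likely than from an active defence hormone. A matched ethanol control would settle its share.

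Harvest is a lesser worry. Cells live briefly during drying, but friedelin is stable and barely volatile at 50°C, and all samples are treated alike.

We are most likely seeing transient, dose-dependent elicitation by salicylic acid. Once synthesis slows, new growth dilutes the extra friedelin, while ageing controls may catch up, so the shrinking advantage needn't mean degradation. Friedelin per flask would help separate these explanations. Of the conditions tested, 100 µM for three days gives the greatest enhancement.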